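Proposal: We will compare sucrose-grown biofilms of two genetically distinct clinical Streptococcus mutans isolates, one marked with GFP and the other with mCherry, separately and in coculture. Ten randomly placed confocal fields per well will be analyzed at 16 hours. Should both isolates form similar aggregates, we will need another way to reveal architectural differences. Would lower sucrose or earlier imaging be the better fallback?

Review: Selective imaging of eye-catching clumps would be my usual concern, but random field placement removes it.

Both fallbacks, however, retain one fixed label per subject. A label that changes its bearer can erase a difference as readily as create one. Your red isolate might naturally form a lawn and resemble its partner only because of its construct, so you would abandon conditions in which the two really differ.

An mCherry construct can induce aggregates in one clinical isolate of this species while another's architecture stays the same. This rests on little evidence and has no established cause, but comparable growth and biomass cannot dismiss it.

Make the next step a comparison of both isolates with both reporters, ideally before any coculture. Keep your present conditions, and image the four strains singly beside their unlabeled parents, with one spectrally separate counterstain, in three independent experiments. Where an isolate's two versions disagree, let the parent decide, and mix only versions that match their parents within replicate variation.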